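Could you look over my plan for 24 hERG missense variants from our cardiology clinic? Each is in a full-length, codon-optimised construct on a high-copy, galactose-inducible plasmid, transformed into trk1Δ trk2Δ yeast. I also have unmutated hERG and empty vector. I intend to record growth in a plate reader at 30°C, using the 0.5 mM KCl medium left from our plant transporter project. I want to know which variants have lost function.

Change the potassium first. At 0.5 mM, expect even functional hERG to look dead. It opens on depolarisation, so the very negative yeast membrane potential probably keeps it mostly shut. Selection must sit just below the concentration at which empty-vector cells start growing, likely 5–10 mM. Results differ between labs, so establish your own window.

1. Pregrow unmutated hERG and vector cells with 100 mM KCl, then wash thoroughly.
2. Inoculate at OD 0.05 into your inducing medium, buffered to pH 6.0 without potassium, with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl.
3. Record for four to five days at room temperature. Verify rescue before moving to 30°C.
4. Take each growth rate as the slope of ln(blank-corrected OD) against time. Choose the concentration with the largest reproducible hERG-minus-vector difference while vector stays nearly flat.
5. Score your variants there against both controls, checking that all grow similarly at 100 mM.

Include a known inactive allele, because the assay's ability to distinguish patient variants is unproven.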